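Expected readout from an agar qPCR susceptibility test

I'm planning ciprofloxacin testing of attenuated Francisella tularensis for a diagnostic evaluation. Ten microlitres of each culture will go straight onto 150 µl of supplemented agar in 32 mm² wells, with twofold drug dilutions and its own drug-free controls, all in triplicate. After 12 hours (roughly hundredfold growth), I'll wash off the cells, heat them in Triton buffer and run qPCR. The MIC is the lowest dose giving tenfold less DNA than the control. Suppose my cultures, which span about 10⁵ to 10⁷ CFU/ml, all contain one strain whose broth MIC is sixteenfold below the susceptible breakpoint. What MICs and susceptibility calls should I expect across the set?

Expect every culture to be called susceptible, with MICs near the broth value, generally within one or two twofold dilutions.

The hundredfold range in inoculum is unlikely to change that. Each well receives about 10³ to 10⁵ CFU, reaching roughly 10⁵ to 10⁷ without drug. That is enough for qPCR at the low end and below the agar's capacity at the high end. Each culture has its own control, so starting density cancels out, and hundredfold growth leaves room for a tenfold difference. Ciprofloxacin also shows little inoculum effect at these densities. The densest cultures might read one dilution higher, still comfortably inside your four-dilution margin.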